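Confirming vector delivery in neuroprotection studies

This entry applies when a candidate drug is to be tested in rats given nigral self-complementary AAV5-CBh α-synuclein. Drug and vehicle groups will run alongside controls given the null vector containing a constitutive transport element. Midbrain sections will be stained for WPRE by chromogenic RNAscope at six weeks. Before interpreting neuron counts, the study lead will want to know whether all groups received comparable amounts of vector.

1. Do not diagnose underdosing from pale null sections. This control gives lower WPRE density than the α-synuclein vector even at a 50% higher dose, and the mechanism has yet to be identified.
2. Match stocks by droplet digital PCR and require consistent replicate dilutions. This standardizes what is injected, although it will not equalize staining.
3. Score nigral coverage first. As far as the eye can judge, the null's spread reflects its dose where density does not.
4. Give a few satellite rats the matched vectors, and compare WPRE signal with tissue vector DNA before degeneration. Coverage alone could let a weak preparation through. Equal DNA supports equal delivery but does not establish that all genomes are expressed.
5. Avoid adding null vector to darken the sections. Some gliosis is seen at 1.5 times the dose, although a rise over the standard dose is unconfirmed.
6. Act on the satellite results. If both measures match, density is usable at that time point. If null DNA is lower, troubleshoot the lot and injection. If only signal is lower, retain the dose and stop comparing the vectors by density.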